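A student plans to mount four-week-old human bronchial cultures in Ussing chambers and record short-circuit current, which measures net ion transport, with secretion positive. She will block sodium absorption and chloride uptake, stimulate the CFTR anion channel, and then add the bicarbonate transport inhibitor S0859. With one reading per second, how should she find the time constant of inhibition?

The telling detail is S0859, which gives human bronchial cultures a small, brief rise in current before a modest fall.

**1. Why shouldn't her fit begin at addition?**

A single exponential describes movement in one direction. Her first readings will contain opposing responses, which can distort the time constant.

**2. How should she choose where to begin?**

The rise survives CFTR blockade, so she should time it in matched cultures given the blocker CFTRinh-172 at 10 µM, comparing S0859 with solvent. She can then try fitting her test traces after it ends, using I(t) = I∞ + A·exp(−t/τ), with plateau I∞, amplitude A and apparent time constant τ. Subtracting the blocked response is an approximate alternative, but only if that response returns to baseline. Otherwise she would erase real inhibition.

**3. What should she report?**

Because these adjustments are unproven for rate measurements, she should fit again from a later point. If τ moves, or the rise covers most of the decline, she reports only plateau inhibition. Otherwise, she reports τ.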